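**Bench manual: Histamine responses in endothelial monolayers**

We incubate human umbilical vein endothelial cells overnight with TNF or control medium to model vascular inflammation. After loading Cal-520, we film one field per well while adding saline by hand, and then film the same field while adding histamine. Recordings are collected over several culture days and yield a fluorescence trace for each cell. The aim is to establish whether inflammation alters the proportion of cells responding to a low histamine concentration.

1. **Fix an upper limit for the response threshold before comparing groups.** Pool saline responses from untreated wells across days, and set the limit, C, above their noise but below definite histamine signals. This matters most because endothelial cells sense shear. If TNF makes them react to pipetting, saline readings will include real calcium signals. Even one cell in ten reacting can drive mean + 3 SD to about full response height, hiding histamine responders.

2. **Keep recordings comparable.** Capture about 10 seconds before and 35 seconds after each addition, and confirm recovery in between. Match pipetting and camera settings throughout, because a single C must suit every well.

3. **Use one amplitude definition everywhere.** ΔF is the smoothed peak minus the baseline just before that addition. A fresh baseline keeps earlier drift out of the measurement.

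4. **Assign each well its threshold.** Using all its cells, calculate min(mean saline ΔF + 3 × SD of saline ΔF, C). Quiet wells retain their own noise estimate, while reactive wells stop at C. Sharing an inflated threshold between groups would merely undercount both.

5. **Report two percentages.** Histamine responders exceed their well's threshold. Saline responders exceed C, since judging them against their own spread would disguise mechanical sensitivity.

6. **Graph saline amplitudes and unlimited thresholds by group.** A tail of large values and frequent use of C after TNF point to real responses to pipetting.

7. **Check specificity.** Adding histamine also creates shear, so repeat the comparison in saline-negative cells, bearing in mind that they are a selected population. Confirm receptor involvement with an H1 antagonist.

8. **Test other reasonable values of C.** The approach comes from a single neuronal culture system and may not be optimal here. Technically noisy wells can yield false positives, and heavy overlap between noise and signal makes it unsuitable.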